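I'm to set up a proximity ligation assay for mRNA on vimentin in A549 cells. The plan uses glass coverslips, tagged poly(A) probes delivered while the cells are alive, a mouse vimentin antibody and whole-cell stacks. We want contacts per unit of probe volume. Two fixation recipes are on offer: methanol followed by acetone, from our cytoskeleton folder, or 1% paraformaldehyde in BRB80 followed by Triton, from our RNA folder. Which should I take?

Each recipe was written for seeing one thing, and I need to detect two things together. When a signal depends on a reaction between two labels, preparation can weaken it without dimming either label. Picking whichever recipe sounds gentlest on the more fragile partner could cost me the measurement.

My instinct is to protect the RNA with paraformaldehyde. But my probes will be bound before any fixative arrives, and under those conditions methanol causes no detectable drop in probe volume. Paraformaldehyde, meanwhile, yields less mRNA–vimentin ligation signal, even in BRB80. Crosslinks might mask the epitope or impede the reaction; that's untested. I'd be dividing too few puncta by a normal probe volume, and reporting too little contact.

So I'll fix for the vimentin. After probe delivery, the cells get 15 minutes in growth medium, 10 minutes in methanol and 2 minutes in acetone, with both solvents at −20 °C, then three PBS washes. The evidence is narrow, so I'll measure the advantage with my own antibody, on about 30 cells per fixative, twice. Each fixative gets untagged probes and cells treated with 6 mM acrylamide for 4 hours, which should nearly abolish the signal. I'll confirm that RNA and filaments are retained, then rank the recipes by specific ligation signal, however alike the staining looks.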